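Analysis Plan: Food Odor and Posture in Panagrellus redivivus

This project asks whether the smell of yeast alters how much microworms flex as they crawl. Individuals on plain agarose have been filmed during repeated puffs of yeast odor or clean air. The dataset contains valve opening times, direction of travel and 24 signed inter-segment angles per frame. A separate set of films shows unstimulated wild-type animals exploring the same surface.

Outcomes. Undulation amplitude (U) and turning amplitude (T) will be the primary outcomes. Summed absolute angle will be secondary, because odor could strengthen undulation and suppress turning with little net change. Neither signed averaging nor phase testing reliably recovers such a shift.

Calculation. We will derive eigenworms by principal component analysis of the exploration films, turns included, and apply that basis to both treatments. Each frame's angles will be projected onto the first two eigenworms and reconstructed from those alone. U is the summed absolute angle of this reconstruction. T is the summed absolute difference between the observed and reconstructed angles.

Comparison. Using forward movement only, we will average each outcome around puff onset, as one would around a neural activity peak. Changes from baseline will be compared between odor and air, with animals as replicates. Pauses and reversals will be analyzed separately.

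Validation. Transfer from C. elegans cannot be assumed. We will require travelling waves in the reconstruction and higher T on curved tracks, and will inspect high-T frames for tracking errors.

Interpretation. Opposing changes will count as one finding, since the modes are already inversely related. We will report no detectable response only after examining both.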